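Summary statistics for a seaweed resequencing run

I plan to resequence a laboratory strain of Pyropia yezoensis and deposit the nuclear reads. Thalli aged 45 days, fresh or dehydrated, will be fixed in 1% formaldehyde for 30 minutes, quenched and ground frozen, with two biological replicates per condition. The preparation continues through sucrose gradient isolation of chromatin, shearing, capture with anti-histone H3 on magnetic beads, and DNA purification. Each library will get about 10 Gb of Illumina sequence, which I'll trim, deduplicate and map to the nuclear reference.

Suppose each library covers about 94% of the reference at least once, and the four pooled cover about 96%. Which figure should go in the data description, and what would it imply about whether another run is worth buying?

The natural reading is that 96% describes the deposited dataset and that sequencing is close to saturation. For a genome of roughly 100 Mb, 10 Gb gives roughly 100-fold raw depth per library, and quadrupling the data adds only two percentage points.

Could H3 capture undermine that by missing nucleosome-free DNA? Most such stretches are only a few hundred bases or less, so sheared fragments attached to neighboring nucleosomes reach into them, and immunoprecipitation also carries background DNA. This should mostly lower local depth, with little effect on whether a base is read once. Repeats, extreme GC content, strain differences and contaminant sequence in the reference can also leave shared gaps. Even where capture is responsible, the measured breadth remains correct, and more of the same libraries would recover little.

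So the natural reading holds. Write that the H3-captured reads cover about 96% of the reference at least once when pooled, and about 94% per library. Another run is not worth buying.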